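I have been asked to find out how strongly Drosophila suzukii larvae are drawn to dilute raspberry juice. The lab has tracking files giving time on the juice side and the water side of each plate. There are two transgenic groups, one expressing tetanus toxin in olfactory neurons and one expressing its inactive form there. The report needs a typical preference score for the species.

Both groups make a toxin protein, so neither gives me that score. In D. melanogaster, even the inactive form can pull behavior partway toward the silenced level. I have no evidence either way for suzukii, so I need to check. I will run background-matched larvae expressing neither form beside both groups, score each plate as (juice time − water time)/total time, and report the non-expressing mean as typical. Until then, I will label the inactive-toxin score by genotype and say that normal attraction is unmeasured and may be higher.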